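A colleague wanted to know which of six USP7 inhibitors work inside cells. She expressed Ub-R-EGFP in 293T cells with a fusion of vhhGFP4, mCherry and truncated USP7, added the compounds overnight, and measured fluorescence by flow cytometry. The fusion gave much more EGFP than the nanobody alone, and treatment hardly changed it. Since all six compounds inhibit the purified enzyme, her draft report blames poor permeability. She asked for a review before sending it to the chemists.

The report could condemn good compounds, because this assay may stay bright even with USP7 fully inhibited. When held by a tight nanobody, catalytically dead USP7 stabilizes the reporter almost as well as active enzyme. The nanobody alone stabilizes it less, so her control understates the background.

She should add a catalytically dead fusion, but subtracting its signal will probably leave almost no window. The repair is to weaken the tether with R35Q in vhhGFP4, at the arginine just before the conserved framework 2 tryptophan. This removes most stabilization due to binding while preserving useful recruitment.

She should then compare that nanobody carrying active USP7, dead USP7 and no enzyme at matched mCherry levels. The active fusion must be bright, the dead one dim, and a validated inhibitor such as FT671 must lower EGFP. Once those checks pass, she can treat stable pools with dilution series for 16–24 hours and fit IC50 values to EGFP relative to untreated cells. Permeability becomes worth investigating for compounds that still fail.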